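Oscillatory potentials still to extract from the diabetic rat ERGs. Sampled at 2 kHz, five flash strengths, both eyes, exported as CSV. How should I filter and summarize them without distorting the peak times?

Use a 75 to 300 Hz Butterworth bandpass run forward and backward, which cancels the phase delay. Sampling at 2 kHz is ample, provided the acquisition filter passed 300 Hz.

1. Reject artifacts and average repeats for each eye and flash strength.
2. In SciPy, use butter(2, [75, 300], btype="bandpass", fs=2000, output="sos") with sosfiltfilt. Filter the whole trace before cropping to avoid edge ringing.
3. Identify OP1 to OP4 at roughly 15 to 100 ms. Overlay the raw trace, because the a-wave can contaminate OP1.
4. Record each peak's time from flash onset, its amplitude from the preceding trough, and the summed amplitude. Leave times missing for peaks within baseline noise.
5. Average both eyes, then fit a mixed model with group, flash strength and their interaction, with rat as a random effect.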